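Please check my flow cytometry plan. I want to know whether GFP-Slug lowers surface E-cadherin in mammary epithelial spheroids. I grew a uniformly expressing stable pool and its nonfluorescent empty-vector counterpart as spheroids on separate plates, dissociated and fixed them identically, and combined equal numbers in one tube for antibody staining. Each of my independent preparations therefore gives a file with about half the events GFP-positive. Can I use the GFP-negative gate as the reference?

The usual analysis compares positive and negative gates within a sample, and its weakness is that negative cells grown among expressing cells may themselves have changed, sometimes enough to invert the result. That requires the cells to have shared a culture while alive. Yours first met after fixation, so the negative gate already represents a separate control culture. Go ahead and use it.

1. Exclude debris and doublets, and apply compensation from single-color controls.
2. Set the GFP gates using an unmixed aliquot of each population, confirming that they remain distinct after fixation.
3. Find the median E-cadherin fluorescence in each gate, and subtract that gate's background from an aliquot lacking the E-cadherin antibody.
4. Subtract the corrected negative median from the corrected positive median for each preparation.
5. Report the mean of these differences with a confidence interval, counting preparations as replicates.

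A difference reliably below zero means that the Slug spheroids yielded cells with less surface E-cadherin. Sharing a tube helps here, because both populations received the same staining.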